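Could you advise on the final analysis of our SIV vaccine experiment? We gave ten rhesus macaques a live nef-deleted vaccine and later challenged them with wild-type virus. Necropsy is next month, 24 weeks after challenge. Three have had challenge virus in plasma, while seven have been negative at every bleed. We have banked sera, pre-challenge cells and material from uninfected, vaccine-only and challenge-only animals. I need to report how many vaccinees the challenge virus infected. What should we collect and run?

Plan to look beyond PCR in those seven. Virus that infected them and was then suppressed or cleared may leave no detectable nucleic acid by week 24. Your vaccine lacks intact Nef, so that protein, and T cell memory of it, can reveal such an infection. Collect viable mesenteric lymph node cells and fixed spleen from every animal.

1. Establish overt infection with vaccine-specific and challenge-specific PCR on serial plasma, tissue DNA and cell-associated RNA. Compare anti-p27 titres before and after challenge. A boost supports overt infection, but flat titres cannot exclude a controlled one.

2. Choose Nef 15-mers overlapping by 11 residues, omitting anything the vaccine still encodes. Confirm that the deletion has not been repaired, or Nef will no longer identify the challenge virus.

3. Stimulate the node cells at 5 µg/ml for about 14 hours with costimulation and a secretion inhibitor. Stain for CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

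4. Subtract the medium-only percentage from the stimulated percentage for each cytokine combination. Begin with a 0.01% cutoff, raising it if events are few or your vaccine-only or pre-challenge cells exceed it.

5. Stain spleen with an antibody specific for wild-type Nef, and score it blind against your three control groups. Staining may be diffuse with few foci. Test T cells regardless, because memory can outlast antigen.

Report confirmed challenge viraemia as overt superinfection. Give aviraemic animals with reproducible Nef responses, staining or trace challenge nucleic acid their own category, probable controlled or cleared infection. Reserve "no evidence of infection" for valid negatives throughout with no antibody boost. Otherwise negative animals with missing or borderline results are indeterminate.

The evidence for these assays is thin and their error rates are unknown, so check your controls and look for agreement between tests. Traces do not establish ongoing replication, and their absence does not prove sterilising immunity.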